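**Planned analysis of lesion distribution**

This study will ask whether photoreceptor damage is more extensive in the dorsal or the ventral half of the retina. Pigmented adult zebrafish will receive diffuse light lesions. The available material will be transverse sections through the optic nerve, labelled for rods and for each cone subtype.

The usual first choice would be counts flanking the nerve. That landmark sits ventrally, however, and such counts show exclusively dorsal rod loss even though the central rod lesion lies mostly in the ventral half.

We will instead trace the full arc and bisect it by length. Each subtype will receive its own lesion borders, with rods scored where rhodopsin in situ signal drops by at least 50%. Lesion length on either side will be expressed as a percentage of the half arc. All conclusions about halves will rest on these percentages.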